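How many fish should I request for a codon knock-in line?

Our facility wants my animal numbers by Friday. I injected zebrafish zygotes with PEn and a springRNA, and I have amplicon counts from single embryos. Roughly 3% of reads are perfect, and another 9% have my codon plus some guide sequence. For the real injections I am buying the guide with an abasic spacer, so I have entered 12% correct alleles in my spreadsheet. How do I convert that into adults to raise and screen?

Adding the scaffold-containing reads to the perfect ones is the natural forecast, but it could leave you short of founders. In embryos the spacer suppresses those products without detectably making them exact, although it helps in human cells. Put 3% back in your spreadsheet. The evidence is too thin to exclude a modest gain, but you cannot budget on one.

If you need more, order a pegRNA with about 13 nt of homology template between the scaffold and insert template. Several times the yield is a reasonable expectation. Verify it in about ten separate embryos, dividing exact reads by all reads. The percentage among edited reads can climb while the supply of useful alleles stays flat.

Use that yield for provisional planning, but remember that it is not the fraction of adults that transmit. Even springRNAs can produce useful founders. For a founder fraction f, a 95% chance of finding at least one takes ln(0.05)/ln(1 − f) adults, rounded up. Assuming f = 0.1 gives 29. Label that as an assumption, then revise it by outcrossing and sequencing offspring.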